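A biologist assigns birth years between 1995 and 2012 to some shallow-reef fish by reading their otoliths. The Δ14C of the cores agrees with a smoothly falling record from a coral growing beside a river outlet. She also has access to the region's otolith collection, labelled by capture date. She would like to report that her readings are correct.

**1. Does the river mean that this coral reads lower than the fish?**

No. It may read higher, and neither its location nor its smoothness reveals the sign.

**2. If it reads 4‰ higher and Δ14C falls 2‰ yearly, what does her agreement imply?**

Her ages are about 4/2 = 2 years too young, because the coral reaches each value two years after the fish do.

**3. How can she find out?**

She should analyse adult otolith edges from the collection, date each to its formation midpoint, and subtract their Δ14C from the coral's at those dates.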